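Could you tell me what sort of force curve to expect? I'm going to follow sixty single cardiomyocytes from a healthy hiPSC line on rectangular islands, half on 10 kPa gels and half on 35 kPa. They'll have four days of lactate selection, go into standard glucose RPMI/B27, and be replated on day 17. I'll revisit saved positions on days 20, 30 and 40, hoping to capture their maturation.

The curve depends partly on something you're treating as fixed, which is what the cells live on for those weeks. Conditions that give the best start don't always give the best finish, and a healthy first measurement can't tell you which kind you have.

With the return to glucose, you may well see large, strong cells on day 20, followed by falling force and early deaths, worst at 35 kPa. You might then decide that your line can't mature on gels. Cells left in lactate can start somewhat weaker but last longer, gaining modestly on soft gels and holding level on stiff ones. A more oxidative metabolism may be the reason. Not every lab finds this, so keep a glucose group at each stiffness through day 40 to check.

I'd make the selection medium your default and drop the recovery step. Use glucose-free RPMI 1640 with glutamine, B27 containing insulin and 4 mM sodium DL-lactate. Replate in it with 5 µM Y-27632 and 5% KnockOut Serum Replacement, remove those two after 24 hours, and feed every other day. Even in lactate, expect only about a third of your soft-gel cells to remain measurable, so mark ninety there if you want thirty complete curves.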